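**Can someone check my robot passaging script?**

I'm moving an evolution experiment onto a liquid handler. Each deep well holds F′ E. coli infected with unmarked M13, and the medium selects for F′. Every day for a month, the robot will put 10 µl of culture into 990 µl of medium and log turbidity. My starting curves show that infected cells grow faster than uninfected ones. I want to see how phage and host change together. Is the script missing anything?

**Best answer:** Add fresh hosts, or most wells may lose M13. Phage-free daughters arise despite the growth benefit, and selecting F′ doesn't select the phage.

Each day, dispense 980 µl of medium, 10 µl of old culture and 10 µl of a 1:100 dilution of uninfected ancestor, grown overnight from frozen stock. At similar culture densities, that supplies about 1% new cells, which probably keeps infection going. Supplement controls too.

Fast growth can outlast the phage, so every five transfers and at the end, spot each well's cell-free filtrate on an ancestral lawn.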